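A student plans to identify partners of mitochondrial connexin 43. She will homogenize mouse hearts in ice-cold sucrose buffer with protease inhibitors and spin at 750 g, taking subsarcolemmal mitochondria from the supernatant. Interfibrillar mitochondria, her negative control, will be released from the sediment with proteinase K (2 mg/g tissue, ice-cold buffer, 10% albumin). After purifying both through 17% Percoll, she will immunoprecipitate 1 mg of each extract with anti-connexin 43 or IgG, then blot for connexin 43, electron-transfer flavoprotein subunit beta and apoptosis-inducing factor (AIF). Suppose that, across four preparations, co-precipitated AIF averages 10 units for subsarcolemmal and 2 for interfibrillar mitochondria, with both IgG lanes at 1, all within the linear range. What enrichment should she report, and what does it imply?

If this result misled her despite clean IgG lanes, I would look first at the proteinase K, which only the negative control receives. It can digest exposed connexin 43, including the antibody's epitope. No specific inactivation is described, so enzyme carried through Percoll could also attack connexin 43 and AIF once detergent opens the mitochondria. Cold and albumin slow digestion, but 2 mg/g is a substantial dose of a robust protease. Losing roughly 90% of the recoverable bait would explain the entire difference, which is quite plausible. IgG cannot reveal that loss, and a matrix protein such as electron-transfer flavoprotein can remain intact during surface digestion.

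The same asymmetry affects purity. Gap-junction fragments can accompany subsarcolemmal mitochondria through Percoll, while their connexin is clipped in the treated preparation. Some of her bait may therefore be non-mitochondrial, and could meet AIF after lysis.

She should report tenfold AIF enrichment over IgG in the subsarcolemmal preparation, supporting AIF as a candidate partner, direct or indirect. The interfibrillar value is twofold over IgG. The fivefold ratio between populations, ninefold after background subtraction, is confounded by digestion and establishes neither specificity nor a subsarcolemmal preference. She should split the subsarcolemmal preparation, expose half to matched proteinase K treatment with and without a PMSF stop, and blot inputs and precipitates for both proteins, checking junctional contamination too. I expect treatment to reduce the signal substantially. Connexin 43-depleted hearts processed identically would provide a sounder negative control.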